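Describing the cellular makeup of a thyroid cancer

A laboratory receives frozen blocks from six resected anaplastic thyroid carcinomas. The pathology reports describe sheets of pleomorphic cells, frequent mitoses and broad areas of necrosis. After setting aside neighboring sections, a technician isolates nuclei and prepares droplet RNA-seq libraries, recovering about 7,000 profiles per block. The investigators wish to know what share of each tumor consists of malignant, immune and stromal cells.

The necrosis in the pathology reports is the decisive detail. Cells dying within a patient can produce nuclear profiles with abundant mitochondrial RNA, even from well-preserved blocks. A conventional 5% threshold may therefore eliminate most of a library and seriously understate its malignant share.

Confirm RNA integrity, preferably a RIN of 7 or higher. Correct ambient RNA, exclude doublets and set initial floors near 500 UMIs and 300 genes. Calculate 100 × mitochondrial UMIs / total UMIs, rejecting only values above roughly 50%. Regress this percentage out during SCTransform normalization and cluster the nuclei. Any persisting mitochondria-rich cluster should be labeled and subdivided, because it can mix malignant and microenvironment cells. Lineage markers and inferred copy number distinguish them.

Next, consult the neighboring sections. Cleaved caspase-3 staining, or a sharply bordered mitochondria-rich zone in spatial transcriptomics, supports death in the tissue independently of nuclear isolation. Count supported populations and exclude low-complexity clusters lacking a lineage. Because the 50% ceiling rests on limited experience, report composition both with and without the mitochondria-rich nuclei.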